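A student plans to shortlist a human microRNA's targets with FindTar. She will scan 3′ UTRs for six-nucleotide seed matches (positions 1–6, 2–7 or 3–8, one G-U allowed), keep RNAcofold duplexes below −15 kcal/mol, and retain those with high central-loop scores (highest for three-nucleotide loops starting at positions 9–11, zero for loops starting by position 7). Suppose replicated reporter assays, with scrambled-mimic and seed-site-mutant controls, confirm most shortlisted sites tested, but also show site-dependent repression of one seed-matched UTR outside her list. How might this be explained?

A reporter responds to anything that changes how much reporter protein is made, so the first possibility is indirect repression. The mimic might lower a factor that stabilizes this UTR, or transfection might depress expression generally. If there were no functional site, though, an indirect effect should persist in the seed-site mutant, and a general one should appear with the scrambled mimic. The mutation would have to destroy, by coincidence, an element for another regulator that itself responds to this microRNA. That is much less likely than direct binding.

The other possibility is that her filters discarded a working site. The loop score favours one duplex geometry, but Argonaute can repress through good seed pairing with little or no pairing beyond it. A three-nucleotide loop starting at positions 9–11 is not required. RNAcofold also folds naked RNA, whereas Argonaute constrains which guide bases can pair, so the predicted loop may never form in the cell. A small shift in predicted pairing could move the loop's start to position 7 and give a functional site a score of zero. Likewise, an accessible AU-rich site could work well while missing the −15 kcal/mol cutoff. Losing one real target this way would be entirely ordinary.

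Confirming most of the shortlisted sites does not argue against this. It shows that the list has good precision, but says nothing about how many true targets were left out.

The extra UTR is most likely a real target and a false negative of the filtering, probably because its predicted loop has an atypical position or size. She should look up the site in the unfiltered output to see whether it failed on loop score or on energy. The shortlist remains useful, but she should treat loop score as a ranking and test some low-scoring seed matches if completeness matters.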